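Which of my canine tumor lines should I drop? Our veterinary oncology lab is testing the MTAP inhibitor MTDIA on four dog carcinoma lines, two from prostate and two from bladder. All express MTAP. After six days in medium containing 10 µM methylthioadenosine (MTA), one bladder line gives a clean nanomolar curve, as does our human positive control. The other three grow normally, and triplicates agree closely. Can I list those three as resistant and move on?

Curves like yours record how much growth has been lost by the day you count. Blocking MTAP is thought to act partly through MTA accumulation, which some cells may initially buffer, possibly by making more MTAP. A line can therefore look untouched at six days and have a nanomolar IC50 by day 12. Your control and triplicates cannot show that these three were exposed long enough.

Keep them, and do the following.

1. Plan at least 12 days of treatment. This matters most, particularly for heavy polyamine producers such as prostate cells.
2. Cross a wide MTDIA series, starting near 1 nM, with 0, 10 and 20 µM MTA, including inhibitor-free controls at each level. Cellular MTA escapes into the medium, so unsupplemented cultures may never respond, and even 10 µM may be too little.
3. Replace medium, inhibitor and MTA every 48 hours.
4. On days 4, 8 and 12, count viable cells in a small aliquot. Replate the rest into larger vessels so controls keep growing.
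5. Correct each count for cells removed earlier by dividing by the product of the fractions retained. Divide the corrected treated count by that of the matching MTA-only control. The dose giving 0.5 is the absolute IC50.
6. Extend the assay if the IC50 is still falling. Repeat inconsistent results, since middle readings can be erratic.
7. Report each IC50 with its day and MTA concentration. Drop a line, or use it as a negative comparator, only if it stays flat throughout.

A day-4 MTAP blot may hint at compensation, but that link is only correlative and cannot replace the counts. The timing rests on a few human prostate lines, so establish it for dog cells by watching where their IC50s settle. None of this applies to MTAP-deleted cells, which lack the target. For now, list your three as unresolved.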